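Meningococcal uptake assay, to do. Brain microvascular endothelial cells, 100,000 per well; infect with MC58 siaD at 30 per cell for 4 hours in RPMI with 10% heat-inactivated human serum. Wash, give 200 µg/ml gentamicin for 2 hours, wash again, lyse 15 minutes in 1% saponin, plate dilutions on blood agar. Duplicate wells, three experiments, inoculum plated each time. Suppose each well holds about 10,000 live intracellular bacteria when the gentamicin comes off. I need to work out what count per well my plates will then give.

The plates should give roughly 10,000 colony-forming units per well, probably somewhat fewer after ordinary handling losses and because a diplococcus or small clump forms one colony.

The count depends on the bacteria surviving lysis, so could the saponin kill them as it opens the cells? It would need to attack bacterial membranes as it does the host's. Saponin works mainly by binding cholesterol, which is plentiful in endothelial plasma membranes and absent from meningococcal ones. The siaD mutant lacks a capsule, but that doesn't give saponin a target. Fifteen minutes at 1% is an ordinary lysis step for this assay, and I don't expect a loss worth correcting for.

Gentamicin enters the cells poorly over two hours and is washed away before lysis, so the released bacteria should grow, while those left outside have already been killed.

For plating, if I lyse each well in 1 ml and mix thoroughly, I'll have about 10,000 bacteria per ml. Spreading 100 µl neat would give about 1,000 colonies, the 1:10 dilution about 100, and the 1:100 about 10. I'll count the 1:10 plates after overnight incubation at 37°C in 5% CO2 and multiply by 100.

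The nominal inoculum is 3 million per well, so this is about 0.3% of input, or one bacterium per ten cells. I'll average the duplicates and express each experiment against its own plated inoculum.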